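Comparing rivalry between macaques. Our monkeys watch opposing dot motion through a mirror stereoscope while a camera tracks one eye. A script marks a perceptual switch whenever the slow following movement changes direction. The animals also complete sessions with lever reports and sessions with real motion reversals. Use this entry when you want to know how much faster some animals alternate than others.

1. Plot scripted rates against lever rates with the identity line. A correlation near 0.9 can hide overcounting in slow animals and undercounting in fast ones, making monkeys look too alike.
2. Fit scripted rate = h × reference rate + f. Catching a fraction h of switches while adding f false events per minute would explain that distortion.
3. Repeat the fit for each animal using real reversals at slow and fast rates, because lever errors also flatten the slope.
4. Match events within about 1.5 seconds, centering the window on the usual lag and allowing for chance matches. See whether misses cluster among brief percepts before shortening the filter, because rates can be compressed without such clustering.
5. Compare coefficients, blinks and tracking loss between animals, since extra false events in a fast monkey can widen a gap instead.
6. Calculate (scripted rate − f)/h to estimate true rates, using separate coefficients where errors differ. Report the raw rates too.
7. Confirm that corrected rates follow the identity line in reserved sessions. The supporting evidence comes from a single detector and may not extend to your animals or to passive viewing.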